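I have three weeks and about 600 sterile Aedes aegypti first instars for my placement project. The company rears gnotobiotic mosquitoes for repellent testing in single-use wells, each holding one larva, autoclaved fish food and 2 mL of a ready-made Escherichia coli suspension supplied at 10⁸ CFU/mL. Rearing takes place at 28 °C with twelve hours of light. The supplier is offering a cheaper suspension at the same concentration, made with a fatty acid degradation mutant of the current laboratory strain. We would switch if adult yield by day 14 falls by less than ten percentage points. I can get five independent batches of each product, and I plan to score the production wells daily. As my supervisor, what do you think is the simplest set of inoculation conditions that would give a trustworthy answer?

What are we deciding? We need to know whether the cheaper product works as the company would use it, so my starting point is 2 mL of each suspension as supplied, under production conditions.

Could such a generous inoculum hide a defect? It could, since the mutant might struggle when it has to multiply from low numbers. But every production well starts at 10⁸ CFU/mL, so a dilution series would spend larvae on conditions the company never uses.

Might the mutant persist poorly, or alter larval nutrition and delay emergence? Either is possible, but any effect that matters will appear in adult yield by day 14. Should I wash the cells or adjust their density? No, because the carrier and batch variation are part of what we would buy.

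Could contamination rescue a poor product? Single-use wells prevent carryover, but not a lapse in sterility. Bacteria-free larvae should stall on this diet in the light, so a few uninoculated wells would check that.

Are there enough larvae? Five batches of 56 give 280 per product, leaving 40 of your 600. Assuming 85% yield, the standard error of the difference is √(2 × 0.85 × 0.15/280), or about three points, before batch variation. That should suffice if the products are alike, although a loss near ten points would remain unresolved.

I would therefore compare the two products undiluted, in randomised positions, scoring daily and counting live adults by day 14 against all larvae started. Keep the 40 spare larvae in sterile liquid with food, and treat batches as your replicates. Switch only if the one-sided 95% upper confidence limit on the loss is below ten points. I tentatively expect similar yields, and I am confident that this single dose is the right test.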